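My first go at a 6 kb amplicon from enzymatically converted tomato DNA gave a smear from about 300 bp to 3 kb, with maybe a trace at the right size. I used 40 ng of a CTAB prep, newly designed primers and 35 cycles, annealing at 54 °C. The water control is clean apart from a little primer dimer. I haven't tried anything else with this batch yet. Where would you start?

I'd start with an annealing gradient, because mispriming is the likeliest cause. Converted DNA has low sequence complexity, and 35 cycles at 54 °C gives short, wrong products plenty of chances to take over. Try 56 to 64 °C with about 0.2 µM primers and 30 to 32 cycles. Use a hot-start, uracil-tolerant polymerase such as LongAmp Hot Start Taq, extending at 65 °C for 7 minutes, since very AT-rich templates often copy poorly at 72 °C.

If the smear persists, check the primers against both converted strands of the tomato genome for repeats. Aim for 26 to 35 bases and avoid cytosine positions or make them degenerate, because plants also methylate CHG and CHH sites. Nested primers on a 1:100 dilution of your first product are a quick way to see whether that trace is real.

The other candidate is too little intact template. Run the original CTAB prep on a 0.7% gel, looking for DNA mostly above 20 kb, and check it by Qubit, as RNA inflates absorbance readings. Then try roughly 500 bp and 3 kb targets from the converted DNA. If only the short one works, reconvert 100 to 200 ng of clean, intact DNA without vortexing.

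Should 6 kb remain stubborn with good primers and intact DNA, try replacing half the dCTP with 5-methyl-dCTP (100 µM each). It can rescue long PCR after enzymatic conversion, possibly by stabilizing the AT-rich product, but may not help your target, so run ordinary dNTPs alongside. Otherwise, two overlapping amplicons of about 3.5 kb will be much easier.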